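Why might waiting weaken a result? In a mixed population of stem cells, those given the strongest differentiation factors change within a day. They also grow poorly and die more often, so after several days they have been crowded out and the best factors may go unnoticed.

In T cell assays, a sensitive receptor raises an activation marker faster than an insensitive one. The marker levels off, however, and by morning both can look identical. Each experiment outlasts the difference it was meant to detect.

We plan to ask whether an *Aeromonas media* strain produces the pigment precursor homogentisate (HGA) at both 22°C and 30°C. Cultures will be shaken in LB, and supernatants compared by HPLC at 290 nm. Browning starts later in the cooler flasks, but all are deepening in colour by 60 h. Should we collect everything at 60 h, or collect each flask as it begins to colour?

A shared late endpoint gives faster responses longer to fade, so it can shrink or even reverse a comparison.

| Case | Early evidence | What erases it |
|---|---|---|
| Stem cells | Differentiating cells | Slow growth and death |
| T cells | A gap in activation | Catching up |
| Cultures | Free HGA | Probably oxidation |

At 60 h, the warm flasks will probably lack HGA, and the cool ones may too. We could wrongly decide that warmth prevents its production. Unlike the cell assays, these cultures may have no single early hour that suits every group.

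Collect each flask at its own first visible browning. At 30°C, expect this near 24 h, with HGA highest then and very low 12 h either way, although darkening lasts until about 72 h. Those timings come mainly from one strain, so bracket both onsets at intervals of 12 h or less. Acidify the cleared supernatants and keep them at −20°C to run together.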